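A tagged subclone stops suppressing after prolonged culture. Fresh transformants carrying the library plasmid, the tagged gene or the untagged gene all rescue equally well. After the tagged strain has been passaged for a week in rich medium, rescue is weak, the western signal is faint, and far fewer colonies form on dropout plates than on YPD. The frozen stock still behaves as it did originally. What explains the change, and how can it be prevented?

The culture has almost certainly lost the plasmid. Rich medium removes selection, so plasmid-free cells accumulate, especially if overexpression slows growth. They grow on YPD but not on dropout plates, and they dilute both the rescue and the western signal. Even a loss of a few percent per generation is enough over a week. The fresh transformants and frozen stock show that the construct and tag are fine.

Discard the passaged culture and streak the stock onto dropout medium. Start each experiment from a fresh colony, keep precultures selective, and return to the freezer rather than passaging. If an assay needs YPD, limit it to a few generations and plate on both media at harvest to measure retention. Some loss is normal with 2-micron plasmids, even under selection.

If you want confirmation, retest a few colonies from the passaged culture's dropout plates. Full rescue and a normal western mean simple plasmid loss. If they remain weak, lower copy number or a rearrangement has probably been selected too, so recover and sequence the plasmid.

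For long experiments in rich medium, use a drug marker such as kanMX with about 200 µg/mL G418, or integrate the gene under a strong promoter and check that it still suppresses. An inducible promoter helps if overexpression itself is costly.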